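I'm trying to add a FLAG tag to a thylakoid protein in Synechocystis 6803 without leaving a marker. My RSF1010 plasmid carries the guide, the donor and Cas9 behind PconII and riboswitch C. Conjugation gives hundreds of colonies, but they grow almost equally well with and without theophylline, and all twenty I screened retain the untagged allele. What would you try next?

Replace the Cas9 control region with Ptrc, including its 5′ UTR and constant region, followed by riboswitch B. Copy the leader along with the promoter, since their contributions have not been separated. Your present cassette probably makes too little Cas9 to clear about twenty chromosomes per cell, and riboswitch C is leaky despite its weakness. The replacement supplies strong induction with low background. On 0.25 mM theophylline, look for heavy killing and fully tagged survivors. While recloning, add PnrsB driving LVA-tagged MazF so that nickel can select plasmid-free cells afterward.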